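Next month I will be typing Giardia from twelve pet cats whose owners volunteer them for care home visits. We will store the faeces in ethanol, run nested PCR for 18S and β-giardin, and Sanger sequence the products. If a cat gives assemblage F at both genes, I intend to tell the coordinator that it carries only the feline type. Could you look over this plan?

The word "only" could wrongly clear a cat carrying potentially zoonotic assemblage B. A sample can read as clean F at both your genes and still give B at glutamate dehydrogenase (GDH), most likely because each assay has its own preference among assemblages.

Sequence GDH for all twelve cats, however well the other genes match. Most reactions will fail, and those tell you nothing about B. Even a successful one cannot exclude it. Give the coordinator every assemblage found and the genes that worked, and where neither A nor B appears, write "none detected".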